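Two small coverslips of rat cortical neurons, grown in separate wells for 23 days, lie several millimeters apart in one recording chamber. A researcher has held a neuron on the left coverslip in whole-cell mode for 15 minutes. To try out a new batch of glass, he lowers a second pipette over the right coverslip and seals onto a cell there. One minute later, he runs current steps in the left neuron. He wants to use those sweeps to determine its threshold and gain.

**Under what conditions would steps taken a minute after a seal be misleading?**
They would be suspect if the two cells were neighbors in a continuous culture. Outflow from the tip and indentation of the membrane start a calcium wave that can travel several hundred micrometers, apparently through gap junctions. Cells it recruits have a lower threshold and fire more for minutes, although their input resistance looks normal. In that arrangement, one allows 10 minutes, or at least 5, after the most recent approach.

**Which fact settles this case?**
The cells grew on separate coverslips, so no cellular connections join them. The wave does not cross between physically disconnected networks, and sharing a bath does not connect them. The left neuron's own seal is also 15 minutes old, which is beyond the recovery period.

**What should he do with the sweeps?**
He should keep them, subject to his ordinary checks of recording quality. He can read threshold at spike onset, plot firing rate against injected current, and take the slope of the rising portion as gain. No additional delay or repeat is needed.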